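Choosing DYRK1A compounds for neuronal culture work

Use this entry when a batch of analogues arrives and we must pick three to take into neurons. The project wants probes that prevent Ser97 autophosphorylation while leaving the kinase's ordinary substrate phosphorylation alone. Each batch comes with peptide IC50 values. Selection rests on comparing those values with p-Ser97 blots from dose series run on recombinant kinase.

1. Use DYRK1A Y319E expressed at 6 °C, because the shortlist depends on having protein that gains p-Ser97 in the tube. The site reacts during folding, so phosphatase-stripped mature kinase will not respond. Neither will cold-expressed wild type, which apparently lacks the prerequisite tyrosine phosphorylation that Y319E mimics. Y319D is acceptable, but acidic Tyr321 mutants aggregate.

2. Put GST at the N-terminus and Twin-Strep at the C-terminus. Induce E. coli carrying the cold-shock construct with 1 mM IPTG for 24 hours at 6 °C, which postpones the Ser97 reaction.

3. Purify on Strep-Tactin followed by glutathione resin, staying cold to preserve the low baseline. Keep the protein on the beads and omit phosphatase.

4. Qualify the preparation beside wild type, with and without ATP. Require similar peptide activity and a p-Ser97 increase in the mutant alone.

5. Set up 0.5 pmol kinase per 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.

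6. Working at 37 °C, allow 30 minutes with compound (1% DMSO), 30 more after adding BSA to 0.1 mg/ml, and two hours after adding 100 µM ATP. Avoid 1 mM ATP, which can mask inhibition.

7. Elute with SDS-urea buffer. Probe p-Ser97 for potency, phosphotyrosine for selectivity and total kinase for loading.

8. Fit a four-parameter logistic curve to (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal). The subtraction removes phosphate already present.

9. Shortlist analogues that suppress Ser97 but spare the tyrosine and peptide readouts. Keep those with poor peptide IC50 values in contention, since these can understate Ser97 potency a hundredfold or more.

10. Before committing neurons, verify the shortlist on wild type by dosing cells before induction. The mutant probably captures only some features of the folding intermediate.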